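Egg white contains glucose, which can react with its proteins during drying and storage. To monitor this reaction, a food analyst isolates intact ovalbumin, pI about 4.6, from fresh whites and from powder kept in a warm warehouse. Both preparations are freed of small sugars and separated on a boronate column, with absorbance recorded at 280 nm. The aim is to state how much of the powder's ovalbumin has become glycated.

Acidic proteins can adhere to boronate columns without being glycated, and the traditional 250 mM ammonium acetate with magnesium can encourage this false signal. Begin instead with 100 mM ammonium acetate only, at pH 8.6. Comparing both preparations, seek the least fresh-egg binding that remains reproducible. Allow about 400 mM sorbitol for full recovery, then express each retained area as a percentage of the total. These conditions, borrowed from one enzyme, need confirmation by mass spectrometry of both fractions, with fresh ovalbumin as the reference for its native glycans.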